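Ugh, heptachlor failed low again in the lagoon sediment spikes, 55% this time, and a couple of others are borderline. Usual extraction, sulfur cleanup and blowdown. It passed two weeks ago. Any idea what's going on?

My first suspect is the sulfur cleanup if you use copper powder. With coarse, well-rinsed granules, look at blowdown and the inlet first. The borderline compounds should help narrow it down:

- Fine copper degrades heptachlor and organophosphates, so check whether the batch or contact time changed. Rinse it acid-free and switch to 10 to 40 mesh granules, or use less and try 10 to 15 minutes. Confirm recovery and sulfur removal in a spiked extract.
- Blowdown is likelier if the HCHs or your volatile surrogate are also low. Keep the bath around 30 to 35 °C, add isooctane as a keeper and stay above 0.5 mL.
- A dirty inlet is likelier if DDT or endrin breakdown has risen. Change the liner and trim the column.

Inject a check standard first, then compare solvent spikes taken through copper alone and blowdown alone. If all pass, check the spiking solution, then spike sediment before and after extraction to isolate extraction losses.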